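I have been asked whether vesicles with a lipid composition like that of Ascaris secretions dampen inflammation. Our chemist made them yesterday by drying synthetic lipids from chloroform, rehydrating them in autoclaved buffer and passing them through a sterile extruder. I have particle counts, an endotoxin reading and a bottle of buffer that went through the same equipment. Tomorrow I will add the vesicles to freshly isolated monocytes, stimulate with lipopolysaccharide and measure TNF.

My first thought is to ask what else could be in this tube. When vesicles come from cultured gut worms, mycoplasma can arrive with the animals, survive penicillin, streptomycin and amphotericin B, and follow the vesicles through purification. Routine plates and endotoxin assays miss them, yet monocytes respond to them through TLR2. Such a job calls for ciprofloxacin during washing and culture, with a mycoplasma test on every daily harvest.

These vesicles, though, were assembled from synthetic lipids in sterile buffer. No worm, gut contents or culture ever touched them, so that route of contamination does not exist. There is no reason to add an antibiotic, and I can run the ordinary assay.

I will dose by particle count and calculate endotoxin exposure as the stock concentration multiplied by the fraction of well volume added. The plate needs untreated cells, vesicles alone, lipopolysaccharide with vesicles, and lipopolysaccharide with processed buffer. Comparing TNF between the last two, alongside a viability check, will answer the question.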